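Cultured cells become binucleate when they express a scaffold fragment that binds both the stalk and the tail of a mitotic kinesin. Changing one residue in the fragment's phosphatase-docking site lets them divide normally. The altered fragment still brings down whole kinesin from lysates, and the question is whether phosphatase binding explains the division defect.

One surviving contact can keep a protein on the beads. Whole kinesin may therefore appear whether the mutant holds its stalk, its tail or both. To make the band report on one contact, you must remove the other. Compare the original and altered fragments, exactly as used in the division assay, against stalk-site deletion, tail-site deletion and whole kinesin. Credit phosphatase binding only if both contacts survive individually. If only the original fragment binds one of the deletions, the defect could require that remaining kinesin contact, phosphatase binding or both.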